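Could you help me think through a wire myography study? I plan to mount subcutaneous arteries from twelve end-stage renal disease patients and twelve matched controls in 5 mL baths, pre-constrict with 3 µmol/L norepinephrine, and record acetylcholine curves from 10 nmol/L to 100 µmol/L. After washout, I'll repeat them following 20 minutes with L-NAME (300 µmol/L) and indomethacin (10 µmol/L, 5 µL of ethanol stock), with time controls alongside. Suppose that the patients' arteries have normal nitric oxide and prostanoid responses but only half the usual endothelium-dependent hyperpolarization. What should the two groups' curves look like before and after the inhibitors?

I'll start with what enters the bath. Five microlitres in 5 mL is 0.1% ethanol, about 17 mmol/L. Could that alter tone and masquerade as an inhibitor effect? Substantial effects on isolated arteries generally need several tens to hundreds of millimolar, so I'd expect a few percentage points at most, against a group difference of tens of points. Both groups receive it, and adding ethanol to the time controls would cover it.

Next I wonder whether the blockade is sufficient. L-NAME needs hydrolysis to its more potent form, but 300 µmol/L for 20 minutes is a generous dose with an adequate wait, and 10 µmol/L indomethacin should suppress cyclooxygenase. Neither will run out with a tiny vessel in 5 mL. Any residual nitric oxide would narrow the gap slightly, but it would have to sustain much of the relaxation to hide it.

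Saturation matters more. The dilator pathways overlap, and relaxation cannot exceed 100%. If nitric oxide and prostanoids can supply roughly 50–60% alone and hyperpolarization 70–80%, the intact artery has spare capacity. Halving hyperpolarization may then cost little at high acetylcholine concentrations. Removing the other pathways exposes the deficit, although half the voltage change need not give exactly half the relaxation.

Before inhibitors, I therefore expect controls to relax by roughly 90%, with half-maximal responses around 30–100 nmol/L, and patients to show a modest rightward shift with a similar or slightly lower maximum, perhaps 75–90%. Afterwards, both curves should shift rightward and flatten, with controls retaining roughly 60–80% relaxation and patients roughly 30–45%, each expressed against that run's pre-constriction. Time controls should change little. The gap should widen after the inhibitors, as your design intends, and the inhibitor-sensitive portion may look larger in patients even though their nitric oxide and prostanoid responses are normal.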